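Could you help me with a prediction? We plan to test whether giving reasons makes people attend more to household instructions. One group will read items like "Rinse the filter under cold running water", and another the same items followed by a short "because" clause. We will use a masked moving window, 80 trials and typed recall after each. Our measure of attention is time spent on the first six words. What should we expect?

Your manipulation changes two things together, what the message says and how much of it there is. Whenever the amount of work is apparent in advance, people may ration their time across it, leaving less for each part. That is only a proposed explanation in reading, but your masks do announce a long item before its first word appears.

The group given reasons is also the group given more words, so I suspect it will move faster through the instruction. You could end up reporting that explanations make people skim, when any continuation would have done the same.

With simple, plausible sentences in this display, added material can shorten times on the unchanged words by around 25%. That happens even when it mostly comes afterwards and readers know that a recall question always follows. The size for instructions may differ, but you cannot count on a heavier memory load to slow people down.

Give your control group a neutral closing clause, matched to the reason in words and as nearly as possible in characters. Assign groups randomly, keep 80 trials in each, and probe only the instruction. If you also want to see what length does, keep the bare instructions as a third group, but judge the effect of reasons from the two length-matched groups.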